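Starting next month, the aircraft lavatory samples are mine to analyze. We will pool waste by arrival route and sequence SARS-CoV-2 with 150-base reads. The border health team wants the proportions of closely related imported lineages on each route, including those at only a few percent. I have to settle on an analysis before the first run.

Root barcodes would give me misplaced abundance between neighbors, even at good depth, plus phantom minor lineages that look like imports. For the misplacement, my leading explanation is genomes that differ from their root and share a neighbor's mutations. For the phantoms, that mismatch and overfitting are both contenders.

WEPP has about a fifth of the error on reads like mine, but it too misses lineages absent from its tree. I'll load a complete, current global mutation-annotated tree, have WEPP select, prune and refit haplotypes, and total by lineage afterward.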